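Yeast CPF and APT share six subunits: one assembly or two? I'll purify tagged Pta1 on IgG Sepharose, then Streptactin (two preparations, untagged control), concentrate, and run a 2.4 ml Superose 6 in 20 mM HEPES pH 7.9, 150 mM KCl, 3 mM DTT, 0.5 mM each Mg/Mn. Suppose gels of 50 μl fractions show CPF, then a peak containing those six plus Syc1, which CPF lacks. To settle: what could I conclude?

Tagged Pta1 brings down every assembly that contains it, so the two affinity steps give a pool of Pta1 complexes, with the untagged control identifying background. Superose 6 then separates these by size and shape. Proteins in one stable complex rise and fall together across the fractions, and a smaller complex elutes later. Fractions of 50 μl on a 2.4 ml column are fine enough to follow this.

Could the later peak be a piece that CPF sheds as it is diluted on the column? A fragment can contain only what its parent contained, and this peak has Syc1, which CPF lacks. Simple breakdown would give the six shared subunits without Syc1, with the remaining CPF subunits eluting elsewhere. To rescue the idea, I would need a Syc1-bearing form of CPF that falls apart completely while the rest survives, in a mild buffer at near-physiological salt, and nothing in the result points to one. Nor could free Syc1 readily join a fragment on the column, since it had to be attached to a Pta1 complex to survive both affinity steps. Shedding therefore does not account for this peak.

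If both preparations give this pattern, with Syc1 tracking the six subunits and absent from the untagged control, I can conclude that there are two distinct assemblies. One is CPF. The other is APT, made of the six shared subunits plus Syc1, and stable without the rest of CPF. Pta1 belongs to both, which explains why they purify together and would look like one complex without the sizing step. Syc1 is the distinguishing subunit, so it is the one to tag when I want APT alone.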